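Anyone comparing gene-finding programs would suppose that identical training files make a fair contest. However, the length of DNA included beside each training gene matters unequally. Long margins can make SNAP much worse at locating coding segments while hardly affecting GlimmerHMM, and the reason has not been established.

Herbicide tests in yeast have a comparable weakness. Saflufenacil inhibits growth better at pH 3, and carfentrazone at pH 6, with uptake probably part of the explanation. Use one pH throughout, and the target enzyme may seem resistant to a compound that really blocks it.

Both contests are tilted by a setting that was held constant.

Exercise.

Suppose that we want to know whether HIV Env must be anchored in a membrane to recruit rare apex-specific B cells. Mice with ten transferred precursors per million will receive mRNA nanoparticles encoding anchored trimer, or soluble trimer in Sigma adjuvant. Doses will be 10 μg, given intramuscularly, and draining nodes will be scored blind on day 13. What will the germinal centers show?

Solution. These preparations differ greatly but meet a single test condition. Whichever is further from its preferred condition will look worse than it need be. The two formats correspond to the two programs or herbicides, and muscle to the long margin or fixed pH.

For this particular formulation, the loser is known to be the protein. Expect donor cells after mRNA and almost none after soluble trimer, which would falsely suggest that anchoring is essential. The same soluble dose primes intraperitoneally, perhaps because its structure survives better.

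Test the requirement by injecting 10 μg of trimer intraperitoneally, in 200 μL of equal parts PBS and adjuvant. Examine spleens on days 8 and 13, confirming specificity with antigen and epitope-knockout probes. Specific donor cells there would show that anchoring is dispensable. Keep the intramuscular protein group as an additional control for route.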